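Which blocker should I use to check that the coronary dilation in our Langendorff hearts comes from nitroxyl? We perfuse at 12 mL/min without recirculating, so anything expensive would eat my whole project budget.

Use L-cysteine at 4 mM, the usual nitroxyl scavenger and fortunately a cheap one. That is 0.48 g of free base per litre, or about 0.35 g an hour at your flow.

1. Record submaximal responses to your test agent, Angeli's salt and DEA/NO, keeping both reference donors in cold 10 mM NaOH and including a vehicle bolus.
2. Infuse fresh, neutralised 200 mM cysteine just above the cannula at 0.24 mL/min, since it oxidises in a gassed reservoir.
3. After five to ten minutes, repeat the doses with cysteine still running. Check that perfusion pressure is comparable, because lost tone can mimic blockade.
4. Wash for 15 minutes and confirm recovery.

Nitroxyl is supported, though not proven, if your response and the Angeli's response shrink while the DEA/NO response is preserved or enhanced. Expect partial inhibition. If Angeli's is unaffected, remake the cysteine and lower the donor dose before interpreting anything. If your perfusate has no chelator, include about 25 µM EDTA throughout as a cheap precaution. Cysteine can fail to inhibit Angeli's without it in isolated arteries, though hearts may differ.

For stronger evidence, test the NO scavenger hydroxocobalamin at 50 to 100 µM in a few hearts, which takes roughly 12 to 25 mg per 15 minutes. It should inhibit DEA/NO and largely spare nitroxyl. I'd skip carboxy-PTIO on cost, and ODQ because it inhibits responses to both species.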